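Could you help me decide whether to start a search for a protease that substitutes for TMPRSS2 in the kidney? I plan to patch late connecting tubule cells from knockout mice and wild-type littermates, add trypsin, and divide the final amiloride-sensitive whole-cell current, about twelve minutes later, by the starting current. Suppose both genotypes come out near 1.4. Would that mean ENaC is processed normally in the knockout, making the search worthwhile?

No, because those ratios could conceal very different responses. At 20 µg/ml trypsin, clearly responding cells, mainly knockouts, usually peak within 3–5 minutes and then decline. A twelve-minute reading could miss much of their activation. Current in this segment also rises without trypsin, so a ratio of 1.4 includes drift. Even the expected wild-type rise of about 40% can be hard to distinguish from it.

Start by following a few treated and mock-treated cells of each genotype for 10–15 minutes. Plan to read at +3 minutes, shifting that time for all groups if the peak lies outside 3–5 minutes.

In the main experiment, repeatedly wash out and reapply 4 µM amiloride to obtain the sensitive current, ΔI. With trypsin added at zero, calculate R = ΔI(+3)/ΔI(−1). From each treated cell's R, subtract the mean R of same-genotype cells given an identically timed mock exchange.

A larger corrected response in knockouts would point to more incompletely cleaved surface channels. Make this comparison first, and base your decision about the search on it.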